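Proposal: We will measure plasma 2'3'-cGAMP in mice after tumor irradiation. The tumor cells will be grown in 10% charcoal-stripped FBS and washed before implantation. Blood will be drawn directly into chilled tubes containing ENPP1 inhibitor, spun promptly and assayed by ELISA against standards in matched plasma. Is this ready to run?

Review: Plasma can interfere with an ELISA, but your matched standards cover that. I also considered whether you are guarding against an enzyme in a material that has been processed, since processing can remove activities it was never aimed at. Stripped FBS is such a case. It can lack the cGAMP-hydrolyzing activity of ordinary FBS, for reasons unknown, so that most cGAMP survives overnight in culture unless cells supply active ENPP1.

That stability, however, requires the fluid around the cGAMP to be made with stripped serum. Your sample is blood, which carries the mouse's own ENPP1 however the tumor cells were grown. The usual expectation of degradation holds. Collect straight into the inhibitor, spin promptly and run the assay as written.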